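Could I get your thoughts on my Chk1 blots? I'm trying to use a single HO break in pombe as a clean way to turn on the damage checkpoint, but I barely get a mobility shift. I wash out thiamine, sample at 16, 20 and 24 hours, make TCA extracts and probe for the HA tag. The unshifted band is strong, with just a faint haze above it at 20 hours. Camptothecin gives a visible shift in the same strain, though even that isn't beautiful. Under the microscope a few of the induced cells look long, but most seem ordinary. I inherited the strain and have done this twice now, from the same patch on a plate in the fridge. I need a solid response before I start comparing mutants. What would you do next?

My best bet is that only a minority of your cells have a persistent break. A sustained checkpoint should make most of them long, so I'd fix the induction first and tune the gel alongside it.

- The fridge patch is the main suspect. Leaky HO expression selects for cells with a mutated site or inactive HO. Streak from the freezer onto thiamine, keeping any plasmid selection, and test four to six colonies. Sequence the site and freeze a clone that elongates well.
- Induction may be weak or late. Wash three times, use EMM without yeast extract, and dilute to keep cells below about 10^7/ml throughout, since cells leaving growth respond poorly. Sample every two hours from 16 to 26 hours.
- The break may be repaired quickly. Check where the site is, because a nearby repeat or homologous donor can make the signal brief. So can a site near a dispensable chromosome end, where cells can lose the tip, target included, and gain a new end by recombination at a repeat farther in. In that case, use an internal site such as lys1.

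The quickest discriminator is qPCR across the site, normalized to an uncut locus and compared with a culture kept in thiamine. Measure cell lengths in the same samples. Little loss of product with normal lengths means poor cutting or rapid repair, whereas substantial loss with mostly long cells points to the blot. Substantial loss with normal lengths suggests repair that removes the site.

Your mediocre camptothecin shift suggests that the gel is also costing you signal. Try 8% acrylamide with low crosslinker, around 99:1, load less, and run until Chk1 is well down the gel. Neutralize the TCA pellets properly, and optimize on cells given 40 µM camptothecin for two to three hours. Phosphatase treatment will tell you whether the haze is phosphorylated Chk1.

Even when everything works, expect only part of the Chk1 to shift, because one asynchronously induced break is a modest stimulus. If that's too little to quantify, use the faster urg1 promoter for HO, or compare mutants with phleomycin or ionizing radiation first. Whichever you choose, report shifted over total Chk1, and confirm comparable cutting in each mutant used with HO.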